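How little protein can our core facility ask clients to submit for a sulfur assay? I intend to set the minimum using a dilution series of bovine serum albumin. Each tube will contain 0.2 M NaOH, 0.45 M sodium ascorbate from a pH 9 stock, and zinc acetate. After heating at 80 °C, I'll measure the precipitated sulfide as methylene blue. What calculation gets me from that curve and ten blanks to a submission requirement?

Best answer: Your minimum depends on the slope of that curve, and the ascorbate will flatten it. Under those conditions it greatly diminishes the sulfide recovered from albumin, so you could end up demanding much more material than necessary. Remove it, since cysteine-containing proteins give up sulfide in hot alkali alone.

For each 50 µL dilution, add 100 µL of 0.4 M trisodium phosphate, which is more reproducible with albumin than NaOH. Include 50 µL of 0.5 M SDS as a precaution against precipitation. Keep zinc ahead of the heating step, using 15 µL of 10% zinc acetate, because late addition forfeits most of the response. Heat capped at 95 °C for 45 minutes, collect and wash the precipitate, and develop the colour.

Estimate the quantification limit in milligrams as 10 × the standard deviation of the blanks ÷ the slope in absorbance per milligram. Other proteins will have different yields, so allow a margin. Base your submission requirement on this ascorbate-free limit, multiplied by the number of replicates.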